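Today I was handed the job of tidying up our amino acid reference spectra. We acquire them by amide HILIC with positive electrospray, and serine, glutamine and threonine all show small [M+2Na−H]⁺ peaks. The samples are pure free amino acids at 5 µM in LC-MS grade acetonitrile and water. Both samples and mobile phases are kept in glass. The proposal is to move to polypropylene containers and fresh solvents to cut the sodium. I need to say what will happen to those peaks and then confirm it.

Peaks like these arise when traces of sodium from glass and solvents meet the analyte in the spray. Removing sodium can sometimes make them larger, but that needs a heavy salt load, as in plasma, where a broad sodium band suppresses the polar amino acids eluting behind it. Cleanup then restores ionization while leaving enough sodium for adducts.

My samples are pure standards in clean solvent, so there is no such band and no heavy suppression to lift. Area goes roughly as recovery × ionization efficiency × adduct fraction, and only the last term should change much. I expect smaller adduct peaks.

I will prepare the same mixture in glass and in polypropylene, and run replicate injections with the old mobile phases. Then I will flush the system, install fresh mobile phases in solvent-compatible plastic bottles and repeat, keeping the source settings fixed and including blanks. I will compare absolute adduct and protonated areas separately. If the adducts fall and the protonated ions hold steady, I will credit the lower sodium and adopt the change.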